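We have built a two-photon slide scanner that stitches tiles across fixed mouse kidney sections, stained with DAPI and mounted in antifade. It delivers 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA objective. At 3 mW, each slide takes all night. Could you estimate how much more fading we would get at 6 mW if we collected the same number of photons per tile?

Expect roughly the same fading per finished tile. The familiar cubic rule predicts double, but it is unreliable for DNA stains. For DAPI under these conditions, bleaching rises with a power exponent above 1 and at most 2, while signal rises with an exponent near 1.7. Doubling power thus fades the dye 2–4 times faster, but you need about a third of the frames, giving 0.6–1.2 times the dose. Plan on 1.2. The evidence is limited, so first compare fading rate divided by signal on fresh tiles at 3, 4.5 and 6 mW.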